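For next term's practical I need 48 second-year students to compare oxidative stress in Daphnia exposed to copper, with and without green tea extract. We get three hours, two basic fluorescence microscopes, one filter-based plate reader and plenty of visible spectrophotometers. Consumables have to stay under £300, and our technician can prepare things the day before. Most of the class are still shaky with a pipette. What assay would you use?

I would use DCFH-DA staining of live Daphnia, read on the plate reader. Students can move whole animals with wide-mouthed plastic pipettes, so there is little precise pipetting, and dye, black plates and animals should fit within £300. Check first that the reader measures fluorescence and has fluorescein filters, around 485 and 530 nm.

Run twelve groups of four, with each student taking one condition: control, copper, tea, or copper plus tea. Allow an hour for exposure, rinse, stain in about 10 µM dye for 30 minutes in the dark, and rinse again. Small mesh baskets make the transfers easy. Each student then loads three wells with five similarly sized animals each, and a demonstrator evens the volumes to about 200 µL. That needs 720 animals plus spares and fits on two plates with blanks and peroxide-treated positive controls, leaving time to pool the results. Use the microscopes to see where the signal is, after the plates are read, because illumination itself oxidizes the dye.

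Pilot it a few weeks ahead, trying roughly 10 to 200 µg/L copper and 10 mg/L extract, since copper toxicity depends heavily on your water. Choose a dose that raises the signal while leaving the animals swimming. If an hour is too short, have the technician expose them overnight at a lower dose. The day before, they can also sort animals into food-free water to reduce gut fluorescence, dispense the treatments and freeze dye aliquots in DMSO, to be diluted just before use.

Rinsing before staining matters because both copper and tea can affect the dye directly. Tea also binds copper, so protection could reflect reduced uptake, which makes a good discussion question.

If your reader only measures absorbance, photograph a few stained animals per group at fixed exposure and measure them in ImageJ. TBARS at 532 nm would use your spectrophotometers, but it needs much more tissue and hot acid, so it would be my last resort.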